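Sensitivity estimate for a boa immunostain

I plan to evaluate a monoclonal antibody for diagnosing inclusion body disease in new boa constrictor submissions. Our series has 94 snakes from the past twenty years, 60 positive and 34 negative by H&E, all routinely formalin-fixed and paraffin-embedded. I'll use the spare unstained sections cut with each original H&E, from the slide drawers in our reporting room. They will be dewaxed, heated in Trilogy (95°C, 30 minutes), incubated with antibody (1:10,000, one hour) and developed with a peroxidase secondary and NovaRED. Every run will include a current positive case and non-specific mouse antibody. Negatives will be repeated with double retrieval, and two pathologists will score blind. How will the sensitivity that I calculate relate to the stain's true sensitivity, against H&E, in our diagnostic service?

The inclusion protein's history determines what the antibody can find. After fixation and embedding, it sits inside a block, largely shielded from air and moisture. Decades there could weaken staining, but most antigens survive well in blocks, and this one is abundant and densely packed. Block age alone is unlikely to turn many cases negative.

The protein in these spare sections, however, left that shelter when the original H&E was cut. It has since lain in a slice a few micrometres thick, exposed to oxygen and room humidity for up to twenty years. Oxidation and hydrolysis commonly reduce immunoreactivity in stored sections within months to years. Abundance offers some margin, but probably not enough over this period for a single epitope detected at 1:10,000. A new submission will be stained within days of cutting.

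The controls would miss this loss. The current positive case has not aged, and double retrieval reverses cross-linking without rebuilding a damaged epitope. The H&E reference, stained when fresh, remains positive. Every six cases lost would remove ten percentage points from the estimate.

The calculated sensitivity will therefore probably underestimate the true sensitivity in service, perhaps substantially, with false negatives concentrated among older slides and cases with few inclusions. Fresh sections should be cut from the blocks, after trimming the exposed face, and stained promptly alongside an adjacent H&E confirming that inclusions remain. Staining some old spares in parallel would measure the loss. If the blocks are unavailable, the figure should be reported as a likely lower bound, broken down by slide age.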